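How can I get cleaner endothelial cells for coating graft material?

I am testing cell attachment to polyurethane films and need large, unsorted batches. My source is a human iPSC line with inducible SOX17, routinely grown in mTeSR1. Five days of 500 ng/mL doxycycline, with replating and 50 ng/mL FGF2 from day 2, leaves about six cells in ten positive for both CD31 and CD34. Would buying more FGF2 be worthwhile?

Best answer: Spend the money on E8 medium. The FGF2 benefit levels off around 25 ng/mL, but what the stem cells grow in beforehand can shift purity by roughly 30 percentage points. Passage them about three times in E8, which contains no albumin, and then run your existing induction. That advantage is known from just one embryonic line, so your iPSCs may gain less. Convert an mTeSR1 flask alongside the adapted one, stain both for CD31 and CD34 on the same day, and let that decide which supplies your films.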